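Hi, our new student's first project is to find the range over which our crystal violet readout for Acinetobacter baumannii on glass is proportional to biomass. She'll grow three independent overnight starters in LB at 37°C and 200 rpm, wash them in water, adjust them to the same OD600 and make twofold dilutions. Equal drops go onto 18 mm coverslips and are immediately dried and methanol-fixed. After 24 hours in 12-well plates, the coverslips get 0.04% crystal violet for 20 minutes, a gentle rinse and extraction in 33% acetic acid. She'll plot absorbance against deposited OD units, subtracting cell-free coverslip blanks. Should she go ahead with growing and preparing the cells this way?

I need these preparations to put known relative amounts of cells on glass, so I care about anything that breaks the link between OD units and deposited material. The water wash is my first question. Osmotic shock could cause some leakage, but walled, stationary-phase Acinetobacter should tolerate a brief wash without substantial lysis. The OD is set afterwards, which accounts for cells lost in washing. Water also avoids the salts and medium residues that would dry onto the glass and interfere with adhesion or staining.

Next I wonder about the 24 hours in plates. With live cells, growth or starvation could distort the series, but these are dried and methanol-fixed immediately, so the biomass is already set. For the same reason, I am not worried that shaking in LB might leave them poorly primed for attachment. They are deposited directly and do not have to colonize anything.

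Overnight planktonic cells will have less matrix than a biofilm, and crystal violet binds matrix too. That would matter if she wanted to convert biofilm absorbance into cell numbers, but her aim is to find where the signal stops scaling with material. Dilutions of a uniform suspension suit that aim, and three independent starters will show how reproducible the range is.

Drops can dry into rings, although extracting the whole coverslip largely removes the effect of uneven distribution. Thick deposits might stain incompletely or shed during rinsing, and 0.04% dye might become limiting. Each would tend to bend the curve at high loads, which is the kind of limit she is trying to locate. At the low end, the cell-free coverslips account for background dye retention.

I see little risk that the growth or preparation will mislead her about the proportional range for deposited cells. She should go ahead as planned.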